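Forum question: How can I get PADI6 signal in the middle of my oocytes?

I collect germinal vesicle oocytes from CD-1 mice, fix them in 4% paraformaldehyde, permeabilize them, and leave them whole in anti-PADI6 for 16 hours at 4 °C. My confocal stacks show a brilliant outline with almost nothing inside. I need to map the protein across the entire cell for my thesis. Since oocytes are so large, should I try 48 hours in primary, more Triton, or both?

Best answer: Cut the primary to one hour at room temperature, and stain on the day you fix. Your outline looks like poor penetration, but in paraformaldehyde-fixed oocytes, cytoplasmic lattice proteins such as PADI6 and MATER can develop a false cortical ring as time passes. Even a night in buffer before any antibody is added can produce it, and neither extra detergent nor a warmer overnight incubation removes it. Incompletely fixed protein probably moves, though that is unproven.

Start with fresh oocytes and do the following in one day.

1. Fix for 30 minutes in 4% paraformaldehyde, then wash.
2. Permeabilize for 30 minutes in 0.5% Triton X-100.
3. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum.
4. Go straight into primary for one hour at room temperature.
5. Wash, add secondary for one hour at room temperature, wash again, and mount.

If you run out of time, leave the cells overnight in buffer at 4 °C after the primary. If you cannot avoid a long primary, fix in 10% neutral buffered formalin, but expect only partial recovery of the interior, and less for MATER than for PADI6.

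Next, draw intensity profiles across unsaturated equatorial images. Divide mean cortical intensity by mean interior intensity, leaving out the nucleus. At your stage, the ratio should be close to one. Confirm any remaining rim in paraffin sections or cryosections, where antibody meets the interior directly. A good tubulin or MSY2 co-stain cannot settle the matter, because those targets are much less affected.

The evidence is limited, results differ between labs, and one hour is a workable time rather than a known optimum. Test it by splitting a batch, staining half at once and half after a night in buffer. If waiting raises the ratio, you have the artifact.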